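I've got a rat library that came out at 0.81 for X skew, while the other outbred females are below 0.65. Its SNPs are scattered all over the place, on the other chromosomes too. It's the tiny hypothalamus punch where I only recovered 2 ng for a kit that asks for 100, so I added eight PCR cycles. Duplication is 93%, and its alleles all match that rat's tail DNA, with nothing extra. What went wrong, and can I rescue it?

The library almost certainly has too few original molecules. With 2% of the recommended input, only a handful of copies of many transcripts were captured, and PCR amplified whichever alleles happened to get in. That explains the duplication and autosomal scatter, and taking the major allele turns that noise into apparent skew. The tail match argues against a swap or contamination.

You probably can't rescue this library, but one check is worthwhile. Deduplicate, using UMIs if you have them, and recount at the tail's heterozygous sites. Then run the same estimator on autosomal genes matched to the X for depth. If they also give about 0.8, noise explains the result. If roughly 20 X genes retain 20 unique fragments each and the autosomes settle near 50:50, fit a folded beta-binomial and report its interval. Deeper sequencing would mostly buy more duplicates.

If any RNA remains, remake it with a kit designed for that input, such as SMARTer Stranded Total RNA-Seq Pico v3, which includes UMIs. Two libraries of 0.5 to 1 ng each would show whether the value reproduces. Otherwise, use the opposite side of the hypothalamus, or exclude the sample for low complexity.

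Match the other rats' punch size next time if you can, since a tiny punch samples fewer cell clones and can be locally skewed.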